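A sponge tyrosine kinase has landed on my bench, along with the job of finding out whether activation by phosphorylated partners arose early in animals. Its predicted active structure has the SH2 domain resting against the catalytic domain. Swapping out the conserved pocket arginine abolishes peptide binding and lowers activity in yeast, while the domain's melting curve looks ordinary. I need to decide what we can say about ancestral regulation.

My mutant could be folded and still have a disturbed activating surface, even when empty. Evidence for that is limited to Fes, so I will check. I will take matched, ligand-free ¹H-¹⁵N HSQC spectra of labelled wild-type and mutant domains, assign them, and calculate Δδ = √[ΔδH² + (0.14 × ΔδN)²]. Peaks that vanish or move about two standard deviations beyond background go onto the active model. Changes limited to the pocket support ligand control. If they extend into the kinase contact, this mutant alone cannot carry our evolutionary claim.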